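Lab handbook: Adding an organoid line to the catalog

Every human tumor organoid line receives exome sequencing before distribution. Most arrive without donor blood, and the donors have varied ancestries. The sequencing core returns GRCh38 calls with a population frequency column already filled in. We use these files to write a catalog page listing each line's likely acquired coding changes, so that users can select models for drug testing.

Reannotate every line with current databases before applying the 5% germline cutoff.

1. Normalize calls and use the latest ancestry-matched frequencies, because replacing an old release can remove tens of percent more variants.
2. Record absent entries as unknown, because even very common alleles can be unlisted.
3. Exclude variants above the cutoff in any exome, genome or local database, because their gaps differ.
4. At each upgrade, compare removals from identical calls under both releases, because the size of the effect is uncertain for our donors.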